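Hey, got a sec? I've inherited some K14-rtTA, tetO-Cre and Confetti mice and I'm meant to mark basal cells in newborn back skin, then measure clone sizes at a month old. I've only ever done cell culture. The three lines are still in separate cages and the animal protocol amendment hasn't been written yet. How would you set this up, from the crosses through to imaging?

Aim for one small doxycycline pulse that labels basal cells sparsely enough to keep clones separate. Allow five to six months.

1. Write the amendment now, covering breeding, neonatal injections, genotyping and euthanasia, and book handling training.
2. Genotype your stocks. Cross K14-rtTA to tetO-Cre, then cross double carriers to homozygous Confetti mice. A quarter of the pups will carry all three.
3. Pilot single subcutaneous injections at P1 of roughly 0.2, 2 and 20 mg/kg, in 10 µl per gram. Dosing through the mother's milk is too uneven for this. Include uninjected triple carriers in separate litters, aged to one month, to measure leak.
4. Collect around P4 and choose a dose giving mostly single cells or pairs, in under 1% of basal cells.
5. Trace five or six mice from at least three litters to P30. Shave and depilate the back, scrape off the fat, and fix flat in 4% paraformaldehyde for one to two hours.
6. Take confocal stacks of whole mounts with a far-red nuclear stain, since DAPI overlaps CFP. Count basal cells in 50 to 100 interfollicular clones per mouse, treating the mouse as your replicate.

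Practice on spare skin first, because follicles are growing and often pigmented at P30, making imaging harder. Thick cryosections are a fallback, though they truncate clones. If leak is substantial, switch to K14-CreER with low-dose tamoxifen.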